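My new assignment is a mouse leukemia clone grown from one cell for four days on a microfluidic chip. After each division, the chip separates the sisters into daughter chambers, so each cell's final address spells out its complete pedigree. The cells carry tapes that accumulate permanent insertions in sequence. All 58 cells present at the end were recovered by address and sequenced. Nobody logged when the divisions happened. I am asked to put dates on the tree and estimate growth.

An ancestor can carry only those leading edits that all its descendants share. That is the suspected reason why re-dating a fixed clustering tree can greatly exaggerate growth: misplaced cells force nearly blank ancestors, and divisions get dragged toward the start. Had my tree come from UPGMA, I would infer topology and times jointly, or just rescale it.

Here, though, the chamber addresses give the branching order independently of the tapes. There are no clustering mistakes to lock in, so I can hold the pedigree fixed and date it in the ordinary way.

I will load it into BEAST 2, turn off topology moves, and estimate node times with SciPhy, using tape-specific editing rates, unequal insertion probabilities and an origin of four days. With every living cell recovered, the sampling fraction in the birth-death model really is one.

I will give net growth, r = birth − death, with its interval, and confirm as usual that exp(4r) is around 58 and that ln(2)/r suits this line.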